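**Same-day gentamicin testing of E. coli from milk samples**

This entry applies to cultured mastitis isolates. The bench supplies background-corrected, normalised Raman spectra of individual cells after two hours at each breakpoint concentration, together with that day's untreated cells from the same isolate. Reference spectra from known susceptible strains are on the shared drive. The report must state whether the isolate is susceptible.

These spectra come from a mixture: near the minimum inhibitory concentration, susceptible cells gain nucleic-acid signal, lose it or stay unchanged.

1. Keep treated spectra separate, because averaging cancels opposing changes and mimics resistance.
2. Subtract the matched untreated mean from every spectrum to remove strain and day differences.
3. Train a radial-kernel support vector machine on reference differences, inhibited versus untreated, because linear boundaries miss one direction.
4. Classify each cell and vote, since some never respond. Report susceptible if affected cells win at the susceptible breakpoint.
5. Confirm by broth dilution, as validation remains limited.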